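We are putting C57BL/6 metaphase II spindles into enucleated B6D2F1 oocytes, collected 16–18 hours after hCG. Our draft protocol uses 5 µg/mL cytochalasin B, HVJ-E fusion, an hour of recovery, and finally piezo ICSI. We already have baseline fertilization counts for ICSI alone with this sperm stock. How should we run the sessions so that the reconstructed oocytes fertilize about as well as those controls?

Inject the B6D2F1 oocytes while they are still intact, keeping away from the spindle, and begin the exchange immediately. Even HVJ-E reconstruction can release metaphase arrest, so your recovery hour lets some eggs advance before any sperm arrives. Transferring first may cost you roughly ten to twenty percentage points of normal fertilization.

Lower the cytochalasin to 1.2 µg/mL, because residue can hinder polar body extrusion, and treat the injected eggs for 5–10 minutes. Extract their spindles with a 15 µm pipette and the C57BL/6 spindles with a 12 µm one. Touch half of each karyoplast to HVJ-E for 40–60 seconds, then keep it pressed to the recipient membrane, inside the zona, for 3–5 minutes. Wash fused eggs carefully. Keep batches small so that none waits.

Your endpoint is zygotes with two pronuclei plus a second polar body per reconstructed oocyte. Experience differs between laboratories, and the lower dose has not been tested by itself. Confirm the gain with about 80 oocytes per order, matching session, age, and dose, alongside fresh ICSI-only controls.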